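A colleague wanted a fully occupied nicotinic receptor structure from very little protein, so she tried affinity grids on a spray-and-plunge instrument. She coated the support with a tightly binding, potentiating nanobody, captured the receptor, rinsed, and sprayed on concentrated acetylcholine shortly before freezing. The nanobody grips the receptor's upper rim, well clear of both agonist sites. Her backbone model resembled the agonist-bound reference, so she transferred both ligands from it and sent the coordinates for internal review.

The transferred ligands are not yet justified, because capture exposed the receptor to a potentiator before any acetylcholine arrived. Such a binder may tilt a subunit it touches and close that subunit's distant pocket while it is still vacant. The backbone would look agonist-bound either way.

She should list every subunit the nanobody contacts, however slightly, and find which pocket's loop C each supplies. The prediction is that those pockets may be empty while any uncontacted site fills. After removing the copied ligands, she should reconstruct without symmetry, contour the map to show clear acetylcholine at an uncontacted site, and view the suspect site at that threshold, provided its side chains are equally sharp.

The most informative control is to incubate receptor with acetylcholine before capture and keep it in every rinse. Density that appears only then supports blocked entry. Absence in both preparations points toward competition, negative cooperativity or poor resolution. The effect has limited support, from a different receptor, so this control should precede any claim about mechanism.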